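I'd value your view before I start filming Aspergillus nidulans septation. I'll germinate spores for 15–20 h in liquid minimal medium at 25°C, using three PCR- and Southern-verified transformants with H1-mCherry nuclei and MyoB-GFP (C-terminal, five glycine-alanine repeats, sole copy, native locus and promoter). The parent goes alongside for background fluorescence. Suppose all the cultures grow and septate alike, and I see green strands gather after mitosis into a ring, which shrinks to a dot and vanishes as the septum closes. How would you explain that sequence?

You would be watching myosin II assemble into the contractile actomyosin ring, constrict with the growing septum, and disperse when the job is done.

I'd read the strands as myosin associated with actin filaments, gathering at the cortex where the septum will form. Their arrival after mitosis fits the way septation is coupled to nuclear division through the septation initiation network. They then condense into a ring, which stays at the leading edge of the membrane as chitin-rich wall is laid down behind it. As the opening narrows, the ring shrinks until it looks like a dot, and it finally disassembles, leaving a septum with a small central pore.

Could the GFP be making the myosin behave abnormally? That would worry me if an untagged copy were doing the work while the fusion sat somewhere irrelevant, or if the tagged strains septated poorly. But your fusion is the only copy, expressed from its own promoter, and losing MyoB function severely impairs septation. Three verified transformants growing and septating like the parent therefore tell me that it is doing its job. Any defect slight enough to go unnoticed would hardly invent an orderly sequence at exactly the right place and time.

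I'd go ahead and film, using Z-stacks so that you can recognise the ring, which will look like a bar or two spots from the side.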